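Organisms bring their recent past into an assay, however uniform the assay is. Two things I've been reading make the point.

Breeders rank winter cereals by the fluorescence of frozen and thawed leaves. Freshly hardened leaves predict plant survival poorly, while undamaged late-winter leaves do better, possibly because their photosynthetic membranes need real frosts before they reflect the whole plant.

Worm researchers often rear animals at 24°C to keep reporter genes active. Compared with rearing at 20°C, this almost eliminates the large granules that heat shock later produces in the gonad core. Acclimation might explain it. In both cases, a convenient preparation changes what the test can detect.

Now for the protocol on my desk.

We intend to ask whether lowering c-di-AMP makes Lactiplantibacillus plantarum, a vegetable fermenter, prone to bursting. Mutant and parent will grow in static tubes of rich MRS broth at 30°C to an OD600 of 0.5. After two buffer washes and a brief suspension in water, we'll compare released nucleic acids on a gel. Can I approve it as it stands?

Here too, the preparation is simply the customary one. MRS corresponds to the leaves' weather and the worms' incubator, and water to the freeze or heat shock. If MRS leaves the cells resistant, I'll see two blank lanes and overlook a defect.

Neither parallel tells me which broth to use. For that I have Lactococcus lactis, whose low-c-di-AMP mutants lyse after final growth in unsalted glucose-yeast extract, yet can hold together after glucose-M17, heart infusion or added NaCl. I can only suspect the same of our organism in MRS.

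I'll therefore ask for a pilot. We'll keep MRS for maintenance, check growth in unsalted glucose-yeast extract, and divide each starter between the two at 1:100. An extra mutant tube of glucose-yeast extract with 0.2 M NaCl will test rescue. We'll shock them together at matched density, and adopt the unsalted broth if it uncovers lysis that MRS hides.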